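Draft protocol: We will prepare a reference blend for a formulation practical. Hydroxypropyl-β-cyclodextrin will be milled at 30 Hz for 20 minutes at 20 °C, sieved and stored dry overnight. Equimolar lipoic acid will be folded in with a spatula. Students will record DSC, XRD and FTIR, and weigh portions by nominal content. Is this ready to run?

Comments: Three readouts here can respond to one underlying change, and such tests can endorse one another's mistakes. An antibody that binds a fluorescent reporter itself, for instance, matches its glow whether or not the reporter marks the right cells.

For that to matter here, something must remove the drug while imitating complexation. Milling lipoic acid with cyclodextrin can do so, probably through heat and shear at impacts, costing about 40% while all three readouts look encouraging. In this protocol, however, the mill has stopped before the acid arrives. The drug experiences no impacts, so nominal content applies and the plan can run.

1. Mill, sieve and store the cyclodextrin as drafted.
2. Weigh both components and blend until uniform.
3. Record the three measurements as the physical-mixture reference.
4. Weigh portions from the nominal loading.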